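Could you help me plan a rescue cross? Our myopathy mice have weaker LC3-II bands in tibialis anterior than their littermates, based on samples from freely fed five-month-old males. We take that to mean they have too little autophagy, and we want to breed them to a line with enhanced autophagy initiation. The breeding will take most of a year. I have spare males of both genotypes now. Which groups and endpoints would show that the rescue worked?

Use the spare males to establish the defect before you breed. A weak LC3-II band could mean slow autophagosome formation or rapid disposal, and your cross makes sense only for the former. Restricting disposal with colchicine separates them.

1. Start with fed wild types. Give colchicine at 0.4 mg/kg, or vehicle, intraperitoneally at 0 and 24 hours, and take the tibialis anterior at 48 hours. LC3-II usually climbs, allowing a genotype comparison without fasting. Labs disagree on this for unknown reasons, so everything else should wait until you see it yourself.
2. Calculate group sizes from that pilot's variance. Five animals per group will detect only large effects, and a partial rescue may be small.
3. Assign each genotype to colchicine or vehicle, with chow throughout.
4. If the pilot was flat, or you want to rescue induced flux, add equivalent groups without food during treatment. Keep the dose unchanged, because 0.6 mg/kg can kill. Get explicit approval, as a 48-hour fast can take off about a fifth of body weight and reach humane endpoints. Provide water, monitor closely, and pilot the shortest fast that yields accumulation. The combination has been used in males of four to five months, but your myopathic animals may not tolerate it.
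5. Run the genotypes on shared blots, at around 100 µg per lane, and normalize to a loading control.
6. Subtract the vehicle mean from the colchicine mean for each genotype and diet. Test the genotype-by-colchicine interaction within each diet.
7. Support any difference with vesicle counts by electron microscopy and with LC3 mRNA. Fasting can raise p62, so it cannot stand alone.

If mutant flux is reduced, breed wild types and mutants with and without the enhancing allele, and use this same measurement as your endpoint. If fed wild types never accumulate LC3-II, basal flux remains unresolved, and a fasted difference supports only a rescue of induced flux.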